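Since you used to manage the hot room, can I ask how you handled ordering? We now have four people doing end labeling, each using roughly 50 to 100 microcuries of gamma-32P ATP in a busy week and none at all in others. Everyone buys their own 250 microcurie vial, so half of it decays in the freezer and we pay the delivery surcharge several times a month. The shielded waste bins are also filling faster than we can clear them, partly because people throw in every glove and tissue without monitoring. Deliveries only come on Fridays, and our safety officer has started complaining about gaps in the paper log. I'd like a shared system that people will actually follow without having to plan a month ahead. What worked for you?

I haven't managed a hot room myself, but I'd replace individual purchases with one shared standing order. Start with 500 microcuries every second Friday, with a top-up on the intervening Friday only when needed. People enter next week's needs on a shared sheet before the supplier's cutoff, and one coordinator, with a deputy, adjusts or skips the order. Check your possession limit first and review usage after two months.

With a half-life of 14.3 days, about 70% remains after one week and half after two. Older stock is fine for routine labeling, so save fresh material for weak signals. Post a decay chart and leave about 50 microcuries unbooked for spontaneous experiments.

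Keep one log sheet per vial on the freezer, with a pen attached, asking only for date, initials, volume and waste destination. Have the coordinator reconcile it before each order, while people still remember what they took.

For waste, put a survey meter and a clean bin by the bench, somewhere with low background. Agree with your safety officer which monitored gloves and tissues can go into ordinary lab waste. Separate hot tips and gels from lightly contaminated bulk, then seal and date containers for decay, typically ten half-lives or about five months, with a final survey before disposal.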